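Something nominally switched off may remain active enough to imitate a real result. In mouse mammary lineage tracing, a genetic switch should mark cells only when doxycycline is given. Yet pregnancy can produce marked milk-duct lining cells without the drug, probably through leak, and these can be mistaken for descendants of deliberately marked cells.

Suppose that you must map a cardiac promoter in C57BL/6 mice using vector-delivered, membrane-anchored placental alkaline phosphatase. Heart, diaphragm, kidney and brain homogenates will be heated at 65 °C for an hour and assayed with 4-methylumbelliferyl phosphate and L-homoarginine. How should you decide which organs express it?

Both designs invite you to treat suppression as absence, so that leftover activity becomes a finding.

| Part | Tracing | Mapping |
|---|---|---|
| Assumed silent | Undosed switch | Heated, inhibited native enzyme |
| Exception | Pregnancy | Kidney |
| False conclusion | Cells changed type | Promoter lacks specificity |
| Proper baseline | Undosed mice at the same stage | The same organ after vehicle |

The analogy cannot identify the organ, so learn this fact: mouse kidney can keep high endogenous activity through both treatments. Assay every organ from several vehicle-treated mice, normalize to protein, and calculate treated minus vehicle with a confidence interval. Reserve tissue for staining. Score high kidney activity as probable background unless an excess over vehicle is confirmed by staining or reporter mRNA.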